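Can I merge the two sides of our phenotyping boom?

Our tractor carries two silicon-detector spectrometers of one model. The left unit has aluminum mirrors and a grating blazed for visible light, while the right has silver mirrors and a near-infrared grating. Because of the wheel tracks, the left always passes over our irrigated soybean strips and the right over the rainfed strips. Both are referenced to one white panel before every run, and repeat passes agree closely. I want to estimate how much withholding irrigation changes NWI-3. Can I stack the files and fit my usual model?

**Best answer:** Most people would stack the files and trust the shared panel to make the units equivalent. However, different mirrors or gratings can leave an offset in a 970 nm index after white referencing. On your boom, any offset goes straight into the irrigation effect, however well repeat passes agree.

A plausible cause is that silicon responds weakly at 970 nm, so stray light and residual dark signal matter more. A 2% error in R970/R880 moves NWI-3 by about 0.01. The evidence is too limited to predict your offset's size or direction, which makes the second step below the essential one.

1. Record the mirrors, grating and processing settings for every file.
2. Mount both heads together and trigger them simultaneously over the same canopies. Match height, field of view, panel and smoothing, and cover your wettest through driest plots. Reserve some plots for checking, preferably from another day.
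3. Compute NWI-3 = (R970 − R880)/(R970 + R880) for each unit. Taking the left as your reference, calculate d = left − right for each plot, and graph d against the pair's mean.
4. If the graph is level, add the mean d to all right-hand values. If it trends, convert them with a slope and intercept from Deming regression, which allows for error in both units.
5. Confirm that corrected differences center on zero in the reserved plots.
6. Fit your model, carry the calibration uncertainty into the irrigation contrast, and interpret it only if it exceeds the combined uncertainty.

Centering each side would erase the very effect you want. If pairing is impossible, report that the index cannot separate irrigation from instrument, and assess stress independently with leaf water potential. Comparisons within one unit and run remain usable. Test any other index separately, since its wavelengths may behave differently.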